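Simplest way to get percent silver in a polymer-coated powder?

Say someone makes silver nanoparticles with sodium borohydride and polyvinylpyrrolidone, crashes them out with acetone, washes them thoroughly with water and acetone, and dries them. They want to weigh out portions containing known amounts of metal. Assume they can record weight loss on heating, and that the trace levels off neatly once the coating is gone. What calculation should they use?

The customary calculation is final mass divided by initial mass, and its flaw is that it counts everything nonvolatile as silver. Silver powder from this synthesis contains sodium borate, formed from the borohydride, even after repeated water and acetone washes. The salt sheds water when heated and then sits in the pan. A perfectly level trace still gives just an upper bound.

The amount matters, as borate can reach something like a quarter of the crystalline weight in these powders. Don't simply subtract a quarter, though. That estimate is loose and does not transfer between batches.

**Look for the salt.** Take an X-ray diffraction pattern, or reopen an existing one if it extends to low angles. You can use Cu Kα, 4–90° 2θ, 0.02° increments and 3.35 s per increment. Silver's peaks start at about 38°, so try matching anything below that to tincalconite or borax, which are hydrated sodium borates. Finding the silver peaks confirms that metal formed, but does not establish purity.

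**If it is there, try water by itself first.** Centrifugation, dialysis and ultrafiltration are all options. It remains uncertain how clean they will get the powder, so follow up with a second pattern, and watch for particles clumping or going down the waste line.

**Measure the silver in either case.** This is the step that makes the doses right. Diffraction does not register the polymer or any noncrystalline salt. Weigh some of the powder in its final state, digest it in nitric acid, dilute to a known volume and analyze by plasma emission or atomic absorption spectroscopy.

**Calculate the portion.** For a digest concentration C in mg/L, a volume V in liters and a sample mass m in mg, the silver fraction is CV/m. Include any further dilution in C.

For each portion, weigh out the desired silver mass divided by CV/m.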